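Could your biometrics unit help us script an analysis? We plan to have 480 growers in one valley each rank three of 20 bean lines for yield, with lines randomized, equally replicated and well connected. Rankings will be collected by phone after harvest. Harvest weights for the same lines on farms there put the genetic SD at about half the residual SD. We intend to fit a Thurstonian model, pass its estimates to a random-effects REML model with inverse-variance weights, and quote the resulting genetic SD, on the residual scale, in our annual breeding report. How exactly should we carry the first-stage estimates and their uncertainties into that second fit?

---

Each line appears in 72 rankings. Reducing yields to an order discards farm means and the size of differences, but should still leave a sampling variance of roughly 0.03 per centred line effect, against an expected genetic variance near 0.25. With this replication and connectivity, infinite estimates or a collapse to zero genetic variance are unlikely.

The next place information can disappear is between the fits. Rankings identify only differences, so software commonly fixes one line at zero. That line has no usable weight, while every other standard error includes its uncertainty. Diagonal weights treat this shared error as independent scatter, so REML would subtract about twice the appropriate noise. An SD of 0.50 might become about 0.47, a modest but avoidable bias.

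The script should therefore extract the 19 contrasts against the reference, d, and their full covariance matrix, V. These must be on a scale where each line's latent residual has variance one. If the software instead gives a pairwise difference unit variance, multiply d by the square root of two and V by two.

The contrasts also share the reference line's genetic effect. Their distribution is approximately normal with mean zero and covariance g(I + J) + V, where g is the genetic variance, I is the identity matrix and J is a matrix of ones. Because differencing has already removed the overall mean, maximizing this likelihood is the REML fit.

The recommended second stage is thus a one-parameter optimization over nonnegative g, with the full V held fixed and no additional residual variance estimated. Report the square root of g with a profile likelihood interval, which will probably span about 0.37 to 0.75 if the estimate is 0.5. Describe it as relative to the latent ranking residual, since growers' judgement and recall may place it below the harvest weight ratio.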